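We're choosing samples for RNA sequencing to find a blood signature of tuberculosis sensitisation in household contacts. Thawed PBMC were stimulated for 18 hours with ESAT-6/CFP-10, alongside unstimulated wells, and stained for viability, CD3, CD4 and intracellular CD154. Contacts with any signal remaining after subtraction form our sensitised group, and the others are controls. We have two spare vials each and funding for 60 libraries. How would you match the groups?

Your panel contains no cytokines, so both group labels rest entirely on CD154. Its overnight background can be high, and noise and non-specific activation survive subtraction. Many of your supposed cases could be unsensitised, which would dilute the signature however well you matched them. For now, label the result as CD154 upregulation of unconfirmed specificity.

Use one spare vial to repeat the assay with IFN-γ, TNF and IL-2 added, and count CD4 cells producing any of them. Compare each contact's wells by one-sided Fisher's exact test on cell counts. Accept as responders those with a Benjamini–Hochberg-adjusted value of at most 0.01 and at least three times their unstimulated frequency.

Obtain interferon-gamma release assay results too, and check which readout separates positive from negative contacts, since the evidence on CD154 is sparse and inconsistent across labs.

Then match responders by age and sex to contacts negative on both the cytokine and release assays, as the strict rule misses weak responses. Keep CD154-only status recorded, because heavily exposed people can have real IFN-γ-independent responses.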